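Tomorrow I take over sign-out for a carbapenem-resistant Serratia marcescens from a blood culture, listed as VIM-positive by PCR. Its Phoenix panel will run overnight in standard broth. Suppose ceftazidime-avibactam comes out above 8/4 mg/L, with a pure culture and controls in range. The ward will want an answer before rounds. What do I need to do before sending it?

A hasty report would go wrong by trusting a susceptible reading. VIM is a zinc-dependent enzyme that avibactam doesn't inhibit, and Phoenix's low-zinc broth lets some Enterobacterales that make it look susceptible anyway.

But my reading would be above 8/4 mg/L, which is already resistant. That error conceals resistance, and here the resistance would be in plain view. Repeating the panel with added zinc could only delay the same answer. I will sign it out as resistant to ceftazidime-avibactam and let the ward know before rounds.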